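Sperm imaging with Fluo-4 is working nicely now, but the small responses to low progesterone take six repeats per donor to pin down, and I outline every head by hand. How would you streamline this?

I'd automate the outlining first, then see whether measuring more cells lets you cut the repeats.

1. In Fiji, correct any drift and make an average projection of the whole movie, so you don't select only responders.

2. Apply a Gaussian blur of about one pixel, threshold, and run Watershed and Analyze Particles, taking size limits from your manual outlines. Try StarDist or Cellpose if heads often touch, or TrackMate if they move.

3. Record this as a macro with Multi Measure, subtract background, and calculate ΔF/F0 per cell. Check it against a few hand-analysed movies.

4. Measure the mean response over a fixed window, such as the first 60 seconds, because peak values are inflated by noise. Use a wider field or 2 × 2 binning if heads remain distinct.

5. Run vehicle, low progesterone and a final 3 µM reference in each recording. Use fresh cells for each low dose, since responses desensitise.

Subsample your existing data to see whether three repeats give the same donor estimates as six. If variation is mostly between chambers, extra cells won't help much, so standardise delivery and capacitation time instead.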